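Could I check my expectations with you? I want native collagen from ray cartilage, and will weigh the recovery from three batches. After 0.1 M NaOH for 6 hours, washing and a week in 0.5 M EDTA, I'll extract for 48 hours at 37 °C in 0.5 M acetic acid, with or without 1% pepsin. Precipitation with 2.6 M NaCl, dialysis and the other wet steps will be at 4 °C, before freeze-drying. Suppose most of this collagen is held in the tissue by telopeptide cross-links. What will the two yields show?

Normally pepsin would win, because it clips the cross-linked telopeptides and spares the triple helix. But does the helix survive here? Cold, dilute alkali should be tolerable, so it's the 37 °C extraction that worries me. Ray collagen in acid melts at roughly 30 °C, and 48 hours is ample time to unfold it. Acid alone will then release some gelatin, while pepsin will chop the unfolded chains into peptides that largely escape salt precipitation or leave during dialysis. Cooling afterwards won't repair that.

Extract at 4 °C to see the pepsin advantage. As planned, expect little recovery with pepsin, possibly less than without, and neither weight will represent native collagen.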